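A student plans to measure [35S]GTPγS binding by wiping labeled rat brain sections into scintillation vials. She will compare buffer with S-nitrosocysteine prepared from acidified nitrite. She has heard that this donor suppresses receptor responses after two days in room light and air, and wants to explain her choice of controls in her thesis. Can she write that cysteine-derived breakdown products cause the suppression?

She can offer them only as a candidate, since changes in the nitrite mixture might also explain it. The suppression itself is real and nearly complete.

Each response is agonist counts minus basal counts. Subtracting the aged-stock response from the fresh-stock response gives the fresh effect minus the aged effect. That isolates the fresh effect only when the aged effect is zero, which requires checking against buffer. Equally aged thiol-free vehicle tests the mixture's contribution.

She should therefore treat both aged solutions as separate treatments, and establish specificity through dithiothreitol reversal and several fresh donors.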